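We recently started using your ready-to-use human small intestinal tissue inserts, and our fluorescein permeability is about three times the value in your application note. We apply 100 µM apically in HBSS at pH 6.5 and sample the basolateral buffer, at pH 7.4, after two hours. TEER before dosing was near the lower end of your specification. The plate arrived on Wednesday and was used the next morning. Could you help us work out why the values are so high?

The likeliest cause is your apical pH. At 6.5, more fluorescein is uncharged and proton-coupled uptake is favoured, so it crosses through cells as well as between them. Short recovery after shipping may also contribute, although your TEER was within specification.

- Give unused inserts another 24 to 48 hours in fresh medium, then compare apical pH 6.5 and 7.4 in triplicate, keeping the basolateral side at 7.4. A drop only at 7.4 points to pH, while a drop in both implicates recovery.
- Prepare standards in the basolateral buffer. Fluorescein is dimmer at pH 6.5, so standards made in dosing buffer inflate the result.

If both groups stay high under otherwise identical conditions to the note, please send us the lot number, raw readings and TEER before and after dosing.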